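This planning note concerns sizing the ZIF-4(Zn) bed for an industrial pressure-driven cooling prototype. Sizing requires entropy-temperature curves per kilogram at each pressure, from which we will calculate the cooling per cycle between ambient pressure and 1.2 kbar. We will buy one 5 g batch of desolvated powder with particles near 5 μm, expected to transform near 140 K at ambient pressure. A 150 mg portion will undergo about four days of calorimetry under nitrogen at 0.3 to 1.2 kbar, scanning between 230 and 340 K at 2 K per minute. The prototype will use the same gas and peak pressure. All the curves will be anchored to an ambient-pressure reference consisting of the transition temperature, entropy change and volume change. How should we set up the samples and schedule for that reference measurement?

My first instinct is to measure fresh powder while the pressure run proceeds. One batch removes batch variation, and 5 g is ample. But the reference must describe the same material state as the pressure curves, and the prototype will run on repeatedly pressurized powder.

Could four days change it? Thermal decomposition is implausible at 340 K. However, ZIF-4 is a soft framework with a large volume change, and repeated transitions could fracture particles, introduce disorder or leave some material unable to switch. A fresh reference could then look excellent while overstating cooling per kilogram, undersizing the bed. Even an unchanged transition temperature would not reassure me, since a smaller active fraction could transform at the same point.

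Nitrogen may also enter the pores. Using it in the prototype makes the pressure data relevant, but adsorption near 140 K could add heat that I would mistake for the framework's transition entropy. That argues for a helium reference, without assuming its entropy change carries over unchanged under nitrogen.

I would therefore measure the same portion before and after, booking the decisive reference after the pressure run. First I would run ambient-pressure calorimetry under helium at 2 K per minute, from about 100 K through complete reopening on warming, with variable-temperature diffraction on a small subsample for the volume change. After the four days, I would recover the powder dry, degas it gently, reweigh it and repeat both measurements, anchoring the curves to those values.

My one precaution is to repeat the first pressure scan at the end. If it has shifted, I would cycle until stable and remeasure the affected curves before taking the final reference.

I expect the transition to survive with an equal or smaller entropy change. I am unsure whether any loss will be appreciable, but fairly confident that cycled powder is the right basis for sizing.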